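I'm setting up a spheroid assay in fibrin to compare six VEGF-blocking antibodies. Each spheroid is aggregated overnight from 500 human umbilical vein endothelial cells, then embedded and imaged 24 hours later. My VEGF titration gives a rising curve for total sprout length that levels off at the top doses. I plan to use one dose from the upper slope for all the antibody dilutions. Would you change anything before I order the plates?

The thing to establish is what your spheroids contain. Pluripotent stem cell spheroids that generate endothelial and mural cells together can form networks without supplements, and compounds can act differently on those networks than on supplemented ones. Such cultures need screening in both media. Yours contain only mature endothelial cells, and their short sprouting response follows the VEGF you add. Your single dose is appropriate.

1. Fix VEGF at your chosen concentration, and keep the cell passage and medium lot consistent.
2. Preincubate it with each antibody dilution for the same length of time.
3. Include unstimulated, VEGF-only and isotype control wells on each plate.
4. Measure total sprout length for about ten spheroids per well, and average within the well.
5. Subtract the unstimulated mean, then express each result as a fraction of the similarly corrected VEGF-only response.
6. Fit IC50 values and repeat on separate days.

Order the plates as planned. State the VEGF dose with your ranking, since apparent neutralising potency depends on how much ligand is present.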